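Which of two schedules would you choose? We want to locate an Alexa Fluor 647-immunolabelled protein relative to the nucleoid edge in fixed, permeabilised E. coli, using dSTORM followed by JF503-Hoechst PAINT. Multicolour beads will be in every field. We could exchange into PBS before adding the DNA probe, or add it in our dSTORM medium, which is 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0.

Misregistration between colours is the usual concern, but your beads let you correct it on either schedule. The real difference is that the first removes a medium because the next label doesn't require it. That step assumes that the simpler solution is neutral. In fact, a fluorophore's brightness can shift with what it is bathed in, and an additive's effect on one dye is a poor guide to a whole recipe's effect on another.

Here the exchange would seem to protect the DNA probe from a thiol that drives Alexa Fluor 647 dark. What it would actually do is reduce the probe's photons per frame. The nucleoid edge would spread, and proteins lying just outside it would be harder to tell from those within.

Take the second schedule. JF503-Hoechst blinks perfectly well without a switching buffer, but it is brighter in yours, with a precision of about 12 nm compared with 18 nm in PBS. A changed local dye environment is probably responsible, although MEA itself hasn't been shown to be the active ingredient. Binding times are similar in the two media, so induced blinking is no reason to wash the thiol away.

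Make the complete buffer fresh, adjusting the pH after the MEA goes in. After dSTORM, add 400 pM probe in that same buffer, titrate towards 800 pM without letting spots overlap, and record the DNA at 20–30 ms per frame.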